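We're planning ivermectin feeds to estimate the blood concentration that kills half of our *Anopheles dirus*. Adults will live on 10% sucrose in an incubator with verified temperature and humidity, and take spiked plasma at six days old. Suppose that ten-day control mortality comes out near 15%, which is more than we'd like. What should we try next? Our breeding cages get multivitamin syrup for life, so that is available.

Most people would suspect heat or dry air, but you already verify both.

Be careful about judging a fix by the controls alone. Whatever sustains untreated animals may also alter their response to treatment, and control survival cannot tell you whether it has.

Borrowing the breeders' diet would do that. Vitamins given right up to the fast can lift the *An. dirus* LC50 by about 70%, making the drug look weak. Your meal errs the same way: plasma kills fewer of this species than whole blood at equal concentrations. It kills more *An. minimus*, and no one has explained the difference, so there is no general conversion.

Try a short course instead. Provide 5% syrup with 5% sucrose for 48 hours from emergence, then plain 10% sucrose, changing the cotton daily. Give only water for 16–20 hours before feeding, and put the drug in fresh whole blood. Return engorged females to 10% sucrose. This schedule avoids most of the LC50 rise, but its survival benefit is less certain, so keep part of the first cohort on sucrose alone and compare both baseline deaths and LC50.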